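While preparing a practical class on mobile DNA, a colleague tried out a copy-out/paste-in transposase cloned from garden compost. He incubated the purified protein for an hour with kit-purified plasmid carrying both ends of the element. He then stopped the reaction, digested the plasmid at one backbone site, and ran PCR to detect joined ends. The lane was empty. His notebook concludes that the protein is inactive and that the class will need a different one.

His conclusion is premature, because the digest came too late. The transposase saw mostly supercoiled donor, which can prevent detectable end joining even in an enzyme that prefers supercoiled integration targets. He should make the same backbone cut before adding protein, preserving both ends and their flanks. An equal portion of supercoiled donor should run alongside and be cut only after stopping. Evidence for this effect comes from a single enzyme, so that pair of tubes is how he finds out whether it applies before he discards the protein.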